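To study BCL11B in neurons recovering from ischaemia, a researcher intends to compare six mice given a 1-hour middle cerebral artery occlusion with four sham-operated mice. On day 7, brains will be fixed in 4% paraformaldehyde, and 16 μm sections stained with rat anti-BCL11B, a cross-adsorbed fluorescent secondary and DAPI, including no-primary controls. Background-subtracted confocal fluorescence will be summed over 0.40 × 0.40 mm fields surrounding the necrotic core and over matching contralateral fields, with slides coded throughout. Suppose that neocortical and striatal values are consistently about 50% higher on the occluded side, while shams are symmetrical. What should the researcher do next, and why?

Summed fluorescence does not identify its source, and T lymphocytes, which express BCL11B, enter injured brain by day 7. However, a field of this size and thickness holds roughly 200 striatal neurons, most of them strongly positive. A 50% rise would require something like 100 equally bright lymphocytes per field. Cortex would need fewer, depending on the layer, but T cells are usually scattered outside the core and concentrated around vessels, meninges and the infarct itself. They are unlikely to explain a consistent rise in both regions.

The reagents could also behave differently in damaged tissue. Mouse IgG leaks across the injured barrier and can bind an anti-rat secondary, while aldehyde fixation adds to the autofluorescence of debris-laden macrophages. Cross-adsorption against mouse IgG limits the first effect, and the no-primary sections reveal both. Those sections would miss binding of the rat primary to macrophage Fc receptors, but this is generally weak after fixation and would lie outside the nuclei marked by DAPI.

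Finally, tissue contraction or mismatched cortical layers could put more positive nuclei in a field. Fixation and mounting act on both hemispheres, though, and uneven shrinkage would need to remove about a third of the tissue volume without any loss of neurons. That is unlikely in surviving tissue, where neuronal loss tends to lower the sum.

Provided the no-primary sections show no comparable asymmetry, the likeliest reading is a real increase in BCL11B in surviving neurons around the lesion. The researcher should next co-stain spare sections for NeuN and measure BCL11B intensity per nucleus and the proportion of positive neurons, by cortical layer and in striatum. This will distinguish stronger expression in already positive neurons from expression in previously negative ones. Relating those measures to neurological recovery, and then manipulating BCL11B in neurons, would test whether the increase contributes to repair.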